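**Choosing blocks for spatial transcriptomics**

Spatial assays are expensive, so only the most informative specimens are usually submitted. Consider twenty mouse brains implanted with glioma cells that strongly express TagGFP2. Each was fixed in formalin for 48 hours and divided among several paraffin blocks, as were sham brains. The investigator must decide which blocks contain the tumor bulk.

The customary screen is to immunostain every block. This takes two days and overlooks fluorescence that abundant TagGFP2 may retain, which heat retrieval can destroy.

Instead, remove the wax with xylene, rehydrate through graded ethanol, mount in DAPI antifade and examine under FITC filters. Shortlist blocks whose cells clearly outshine sham tissue at equal exposure.

High expression is no guarantee, as the evidence comes from lung and laboratories report conflicting experiences. Verify the screen against adjacent antibody-stained sections of a known tumor, and stain before rejecting any dim or dark block.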